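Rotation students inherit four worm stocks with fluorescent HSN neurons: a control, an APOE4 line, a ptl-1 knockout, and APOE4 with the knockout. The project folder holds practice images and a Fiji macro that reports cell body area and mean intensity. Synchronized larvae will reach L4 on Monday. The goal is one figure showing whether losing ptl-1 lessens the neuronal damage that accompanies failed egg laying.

Score proximal axon path. The macro misleads because the knockout alone makes somas look bigger and fainter without increasing internal hatching.

1. Start FUdR at mid-to-late L4, because larvae hatching inside may distort neurons.

2. Photograph 80–100 animals per stock on adult day 3, when egg-laying failure climbs.

3. Follow each axon from soma to vulva. Accept a direct ventral run, or an anterior run with one square ventral turn, since controls show both.

4. Count extra right angles, atypical 45° stretches and anterior hooks, because continuous axons can still be abnormal. Compare abnormal fractions by chi-squared test, with length as support.

5. Record blebs, beads and absences separately and blind, as these appear inconsistently. Verify absences under Nomarski optics, because dim GFP mimics loss.

6. Check that both scores rank stocks as internal hatching does in unsterilized siblings, since the evidence comes from one laboratory.

7. Inspect L4 and day 1 animals. Normal early paths and soma positions argue against faulty guidance and support age-related dysmorphia, without showing cell death.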